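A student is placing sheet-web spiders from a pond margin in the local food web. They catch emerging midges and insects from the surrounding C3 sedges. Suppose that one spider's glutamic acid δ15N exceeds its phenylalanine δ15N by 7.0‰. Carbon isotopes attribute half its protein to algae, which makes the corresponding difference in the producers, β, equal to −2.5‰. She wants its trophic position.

**Why does the textbook calculation, 1 + (7.0 + 2.5) / 7.64 ≈ 2.25, mislead?**
It assumes every consumer adds about 7.6‰. Spiders seemingly add around 1.9‰, so they score about 0.75 too low.

**What should she calculate instead?**
She should count the spider's step separately: 2 + (measured difference − β − 1.89) / 7.64 = 3.0. Since 1.89 is tentative, she should verify that its prey sit about one level lower.

**Why not simply divide by 1.9?**
The insects beneath the spider still enrich normally, so each of their steps would count fourfold.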